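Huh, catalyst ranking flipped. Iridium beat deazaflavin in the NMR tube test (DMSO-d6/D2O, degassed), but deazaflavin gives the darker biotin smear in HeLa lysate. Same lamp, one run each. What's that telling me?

Your NMR solvent probably handicapped deazaflavin. Under light it oxidises DMSO to dimethyl sulfone and decomposes faster as a result. Retest in PBS with about 2% DMSO, using a water-soluble iridium, and compare deazaflavin's absorbance before and after irradiation in each solvent.

The assays also measure different things: NMR reports diazirine consumption, while the blot reports biotin attached by any route. Repeat both with matched loading, since these are single runs. If the flip holds in buffer, I'd consider these in order:

- Iridium may suffer more from oxygen, thiols or protein binding. Rerun the NMR with air, glutathione (1 mM) and BSA separately, then degas or desalt the lysate if either of the first two matters.
- Deazaflavin may add photo-oxidative labelling. Signal with a biotin probe lacking the diazirine would reveal that.
- Deazaflavin may associate with proteins, so more carbenes hit protein before water. More labelling per diazirine consumed would fit.

Include dark, no-catalyst and no-probe lanes, and choose your catalyst on diazirine-dependent signal over background in lysate.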